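In cultured cells expressing PIEZO1, poking can miss an inactivation defect that pressure clamp shows clearly. A mutant can keep about half its peak current under sustained suction, against a fifth for wild type, yet decay at a near-normal rate when poked. Use pressure clamp as your primary assay, because a poking null does not show that a region is dispensable.

The likely reason is that the cell relaxes under the stationary probe. After fast indentation, force falls by roughly two thirds within a tenth of a second, so channels may close as the stimulus fades, mimicking inactivation. However, this isn't a like-for-like comparison. Poking usually scores speed of decay in whole cells, while pressure clamp scores its extent in patches, and the two stimuli may open the channel by different pathways.

Results differ between labs, so before relying on either assay for a negative in your setup, run wild type, a poke-negative construct and a known slow mutant through both, scoring time constant and fraction of current left at a matched time. Provided the slow mutant is detected, keep pressure clamp if only it reveals a defect, and change your poking readout if matched scoring reveals it.

A workable protocol uses cell-attached patches held at −60 mV, with a high-potassium bath to zero the resting potential. Apply 500 ms suction steps in 5 mmHg increments to −80 mmHg. Precede each with +5 mmHg for one second to aid recovery, which can take about ten seconds. Fit normalised peaks against suction magnitude with I/Imax = 1/(1 + exp((P50 − P)/k)) to detect sensitivity shifts. Divide peak by end-of-step current, average across −50, −55 and −60 mmHg, and compare with matched wild type. Expect about 5 for wild type and 2 for a strongly impaired mutant.

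Confirm that decay reflects inactivation by measuring availability. Give a 500 ms test pulse at −60 mmHg, rest five seconds at 0 mmHg, then repeat it immediately after 500 ms at −20 mmHg. Inactivated channels resist reopening, so expect wild type to lose about half its response and a strongly impaired mutant to lose little.

The mismatch holds for wedge deletions of mouse PIEZO1 in Neuro2a cells lacking native PIEZO1, at room temperature, with an outright miss for the α2 helix deletion. Poking can also understate slowing by Yoda1 and MDFIC-family partner proteins. Check before relying on this for other regions, cell types or native channels. Poking still detects many slow mutants and remains useful for amplitudes and thresholds.

By default, run pressure clamp on every construct, including those that look normal when poked. Call inactivation normal only when pressure-clamp decay and availability both match wild type.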